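Two tubes of the protein alpha-1-antitrypsin each contain 4 mg/ml in the same buffer. Filtered medium from blood cells treated with one curbs release of the inflammatory signal IL-1β, while the other supplier's protein does almost nothing. A free thiol, left by purification, is probably responsible. In general, matching what is written on two products does not match everything they do.

Exercise.

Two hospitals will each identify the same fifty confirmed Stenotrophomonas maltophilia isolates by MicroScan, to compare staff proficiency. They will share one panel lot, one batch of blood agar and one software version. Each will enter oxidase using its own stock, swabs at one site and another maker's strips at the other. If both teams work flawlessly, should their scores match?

Solution. One material is matched in name only. The two oxidase products are the two tubes of protein, although no common chemistry is implied. It is a particular, unexplained fact that S. maltophilia can read positive with one product and negative with another. Because the reading is part of the biotype, a positive can give a different non-fermenter from identical wells. The scores may therefore differ, and the site recording more positives would wrongly seem less skilled. The size of any gap cannot be predicted.

The hospitals should first try both products on Pseudomonas aeruginosa, Escherichia coli and at least ten additional S. maltophilia, since a single strain could miss the difference. Both should adopt the product that reads this species negative while detecting Pseudomonas. Any suspect positive should be retested with the other product and, if overturned, recalculated with the same wells. Recovery of S. maltophilia at 85% or more would point to the oxidase step.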